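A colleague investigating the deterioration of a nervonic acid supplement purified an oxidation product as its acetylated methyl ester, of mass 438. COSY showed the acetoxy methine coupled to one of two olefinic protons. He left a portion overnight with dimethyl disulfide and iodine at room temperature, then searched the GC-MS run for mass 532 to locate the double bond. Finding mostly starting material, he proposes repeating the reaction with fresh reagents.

The COSY correlation makes this an allylic acetate. Such compounds barely react in a day, even with good reagents. Given longer, they mainly exchange acetate for methylthio and retain a double bond, so 532 is the wrong target. Sulfur enters at either end of the allylic unit, probably through a cation.

He should allow four days and look first at 426, which is 12 below the starting ester. The two mono(methylthio) isomers should make up a little over half the mixture. Tris(methylthio) products at 520 should account for only about a quarter. Support for these proportions is narrow, so he should check a known allylic acetate, especially if he alters time, temperature or iodine loading.

Next, he should call the masses flanking the three-carbon unit R and R′, which here total 340. The thioethers give ions at 86 + R and 86 + R′, respectively. He should inspect successive scans and label unresolved peaks as mixtures. A small, earlier peak with a matching spectrum probably contains cis isomers. Tris products give 60 + R and 60 + R′, possibly in several stereoisomer peaks.

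Proton NMR in CDCl3 can confirm the thioethers. He should find olefinic signals near 5.17 and 5.40 ppm with 15 Hz coupling, the sulfur-bearing methine near 2.99, and methylthio near 1.97.

These products locate only the unit, and do not imply two precursors. To finish, he should hydrogenate a reserved portion over Adams' catalyst before any hydrolysis, acetylate and methylate as needed, and locate the oxygen by alpha cleavage. The original double bond joins the unit's remaining two carbons.

Using the free alcohol would give mainly the normal bis(methylthio) adduct in one day. Subsequent hydrolysis in acetonitrile/HCl would destroy it, however, leaving mostly thioethers again.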